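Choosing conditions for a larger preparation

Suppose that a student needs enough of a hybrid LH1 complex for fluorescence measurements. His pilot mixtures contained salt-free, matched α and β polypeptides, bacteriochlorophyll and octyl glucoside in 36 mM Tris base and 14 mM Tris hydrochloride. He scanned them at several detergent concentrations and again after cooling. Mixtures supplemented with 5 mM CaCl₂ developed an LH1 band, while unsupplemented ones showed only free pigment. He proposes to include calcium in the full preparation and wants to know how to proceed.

When an engineered complex appears only with calcium, it is worth looking at the rest of the solution. An ionic strength of around 0.06 M can hide weak calcium-free assembly that would be visible near 0.02 M. These values are provisional, and a salt series shows where a particular construct's limit lies.

The student's ionic strength follows from I = ½Σcz², in which c is molar concentration and z is charge. Tris base and octyl glucoside are uncharged, and the polypeptides bring no salt, leaving ½(0.014 + 0.014) = 0.014 M. His pilot was therefore already about as low in ions as practical buffering allows. Excess salt does not explain the missing band, and he should include calcium as proposed.

1. Prepare the same buffer by weighing out both forms of Tris, so that the large batch matches the pilot.

2. Combine the same α and β partners in detergent and add pigment under subdued light. Increase the volume while holding all concentrations constant.

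3. Take the octyl glucoside from 0.9% to 0.75% and on toward 0.64%, following the spectrum and finishing at the concentration that worked best in the pilot.

4. Set aside a small portion as an unsupplemented reference, and bring the remainder to 5 mM CaCl₂.

5. Hold both at 4 °C until their spectra are steady.

6. Judge yield from the LH1 band relative to free pigment. As a separate check, confirm that the peak lies where it did in the pilot. A reconstituted complex need not peak at the same wavelength as one isolated from cells.

7. Keep the temperature, detergent and calcium unchanged when diluting for fluorescence, and confirm by absorbance that the complex survives dilution.

His write-up should say that LH1 formed with 5 mM CaCl₂ and that none was detected without it at an ionic strength of about 0.014 M. That statement justifies the preparation without claiming that calcium is essential under all conditions.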